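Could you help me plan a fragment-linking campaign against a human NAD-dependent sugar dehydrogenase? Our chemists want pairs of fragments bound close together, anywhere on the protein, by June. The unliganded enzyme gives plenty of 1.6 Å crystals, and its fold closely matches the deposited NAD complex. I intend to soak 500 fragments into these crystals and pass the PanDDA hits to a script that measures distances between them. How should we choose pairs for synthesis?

First, regrow the crystals with saturating NAD, starting at 5 mM, without substrate or inhibitor. Despite sharp diffraction and a matching fold, apo crystals can have mobile cofactor loops that swamp PanDDA with false events, so your script could pair fragments that aren't there. Although any site is welcome, you lose little, since NAD-pocket binders tend to be unselective.

Evidence for the benefit is limited, so check about 40 solvent-only crystals and a few fragment soaks for recurring loop events. Once the background is clean, screen the library and pair neighbors with convincing density.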